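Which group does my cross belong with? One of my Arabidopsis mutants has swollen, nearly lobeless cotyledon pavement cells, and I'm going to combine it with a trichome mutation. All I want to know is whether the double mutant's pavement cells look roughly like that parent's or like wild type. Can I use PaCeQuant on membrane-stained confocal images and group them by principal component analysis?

Run all three genotypes through PaCeQuant with the same settings and plot them together. Hand tracing becomes necessary when you want to claim unchanged lobing, because a more-lobed mutant can mingle with wild type in these plots. You only want a rough match against a nearly lobeless parent, and the software picks up such a severe loss even in enlarged cells. Test its circularity and solidity values individually as you normally would, then assign the double mutant to the group it resembles using the automated results.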